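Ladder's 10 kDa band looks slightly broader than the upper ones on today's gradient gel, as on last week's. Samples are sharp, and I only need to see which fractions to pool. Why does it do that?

That's normal. Small proteins diffuse faster than large ones, so the 10 kDa band spreads more during the run, while the upper bands stay tight. If the ladder is prestained, variation in the number of dye molecules attached also broadens the band, and that matters proportionally more for a small protein.

With sharp sample bands, there's nothing to fix, so go ahead and choose your fractions from this gel.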